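Watch a radioactive protein linger in a trypanosome, and you might conclude that it is transported slowly. After all, you diluted the radioactive amino acids, so labelling should have ended. But in some lines it continues, possibly from an internal pool, and newly labelled molecules hide the departure of old ones. Turning a process down has been mistaken for stopping it.

Now let's move to another bench.

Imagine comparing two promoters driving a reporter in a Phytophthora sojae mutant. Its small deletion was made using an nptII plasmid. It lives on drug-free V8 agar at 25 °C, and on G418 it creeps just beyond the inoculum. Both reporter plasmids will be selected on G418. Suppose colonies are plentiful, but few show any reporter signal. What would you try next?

Ask what we are relying on to have stopped. Whenever a supposedly finished process ticks over, its output gets mixed with whatever we meant to measure. Drug-free culture is our dilution step, and continuing nptII expression is our continuing labelling. Cells that received nothing can survive, and we could condemn two perfectly good promoters on colonies that contain neither.

The trypanosome worker can add an inhibitor, but we have to choose a better recipient. And here is something you couldn't deduce from the analogy: once the resident nptII is wholly silent, a new copy works and background is negligible, even though PCR still finds the old gene. So passage several lines without drug. Reject any that grow at all on 50 µg/ml G418. Confirm by RT-PCR that the transcript is undetectable, with actin and a resistant line as controls. Then repeat the transformation in a line whose plasmid-free protoplasts regenerate only when G418 is left out.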